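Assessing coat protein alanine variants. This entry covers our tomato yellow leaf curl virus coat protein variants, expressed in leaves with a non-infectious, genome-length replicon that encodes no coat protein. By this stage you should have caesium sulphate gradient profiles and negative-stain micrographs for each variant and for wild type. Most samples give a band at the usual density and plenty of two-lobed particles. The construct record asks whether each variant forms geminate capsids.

1. Enter "paired particles" until you have scored junctions. With genome-length DNA, an interface-defective protein can make abundant doubles, which are two distinct isometric shells.

2. Treat normal banding as support for encapsidation only. Density mainly reflects the protein-to-DNA ratio, so doubles band like geminates.

3. Confirm that all samples were handled identically, because doubles appear to split easily.

4. Set criteria on wild type, then score blind. **Count a pair as geminate (G) only if a straight line divides it across its full width.** Two rounded outlines without that line are a double (D). Tally singles (I) and ambiguous particles separately. This step matters most, because pooling pairs can hide a complete defect.

5. Report G/(G + D + I) and G/(G + D) beside wild type, which also makes doubles. For no geminates among n particles, give 3/n as the approximate 95% upper limit.

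6. Check unclear junctions by comparing class averages with a known geminate structure, since this scoring scheme is unvalidated.

7. Record "tolerated" for geminates at wild-type frequency, or "interface disrupted" for only doubles and singles when the control makes geminates.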